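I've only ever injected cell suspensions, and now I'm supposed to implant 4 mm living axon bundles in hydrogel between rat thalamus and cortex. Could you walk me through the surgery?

The main difference is that you lay the bundle in place by withdrawing the needle over a stationary plunger, since pushing it into tissue crumples it. You'll need a second arm to hold that plunger. Practise in 0.6% agarose, then confirm placement in a cadaver before working under your approved protocol.

Plan both endpoints from the atlas. For somatosensory thalamus in an adult rat, VPM is roughly 3.3 mm posterior to bregma, 2.8 mm lateral and 6 mm below the skull. Check that 4 mm reaches your intended cortical layer, and whether you need an angled approach to reach barrel cortex.

Use your usual aseptic setup, with isoflurane at about 4% for induction and 1.5 to 2.5% for maintenance, preoperative analgesia, eye ointment and warming. Level the skull, make a craniotomy about 2 mm wide, and open the dura. Control bleeding before loading, so the construct spends only minutes in the needle.

Choose a thin-wall needle with a bore about 10 to 20 percent wider than the hydrogel. Prewet it and draw the construct in under medium, without bubbles, leaving the thalamic end at the tip and the plunger just touching the other end. Confirm under the microscope that it is straight, and bring spares.

Brain can enter an open needle during descent and compact the bundle, so slide on a sterile breakaway sheath, accepting a slightly wider track. Make it beforehand from close-fitting polyurethane tubing, long enough to grip above the skull. Heat-seal one end, trim the seal to 0.5 mm and slit the seal lengthwise three times. Check in agarose that it survives insertion but opens with a gentle pull.

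Lower the assembly at about 1 to 2 mm per minute until the tip reaches the deep target. Fix the needle and pull the sheath up with forceps to tear the seal. Wait two minutes, lock the plunger, and raise the needle and sheath at about 1 mm per minute for slightly more than 4 mm. Wait another three to five minutes, then remove everything slowly. Check that the construct hasn't followed you out, cover the opening with moist gelatin sponge, and close. Provide warm recovery, analgesia for 48 to 72 hours and daily checks.

Collect the first couple of brains immediately and clear 2 mm slabs containing the track to check position, straightness and that axons still span the hydrogel, since thin sections can tear the graft. A fluorescent label helps enormously, and human cells will need immunosuppression or athymic hosts for longer survival.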